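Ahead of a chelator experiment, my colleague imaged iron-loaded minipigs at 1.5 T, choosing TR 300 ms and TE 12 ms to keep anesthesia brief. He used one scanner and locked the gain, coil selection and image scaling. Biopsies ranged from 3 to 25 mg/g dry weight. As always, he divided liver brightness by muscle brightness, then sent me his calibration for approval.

I would redo this using mean liver signal, S, by itself. Your locked settings leave almost nothing for the division to correct, yet every fluctuation in muscle enters your estimates. At this short TR and iron level, that can cost precision. Fit ln(biopsy iron) = a + b × S and predict with exp(a + b × S). The evidence for this preference is narrow, so compare both versions on pigs excluded from fitting, and restore muscle only if it reduces error. The new curve holds only while your setup stays unchanged.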